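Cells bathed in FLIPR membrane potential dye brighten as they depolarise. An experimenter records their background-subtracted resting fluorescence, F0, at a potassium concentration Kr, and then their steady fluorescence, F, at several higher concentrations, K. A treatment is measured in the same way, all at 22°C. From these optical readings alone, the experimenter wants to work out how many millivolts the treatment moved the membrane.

Ordinarily one assumes Goldman-Hodgkin-Katz permeabilities, which can compress the voltage scale. Instead, start from the dye's exponential response, with apparent charge z:

ln(F/F0) = −zΔV/25.4 mV.

Where K⁺ dominates, Nernst gives ΔV = 25.4 mV × ln(K/Kr) + constant above 10 mM. Substitution makes −z the slope of ln(F/F0) against ln(K/Kr). Fit it, then solve the first equation for ΔV. On limited evidence, this can approach voltage clamp within about 10%.

Expect z near −0.7. Since ΔV varies inversely with |z|, magnitudes of at least 1 suggest underestimation. Weak K⁺ dominance, possible even in HEK cells, flattens the slope. Magnitudes well below 0.6 therefore risk twofold or greater overestimation and need electrical verification first.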